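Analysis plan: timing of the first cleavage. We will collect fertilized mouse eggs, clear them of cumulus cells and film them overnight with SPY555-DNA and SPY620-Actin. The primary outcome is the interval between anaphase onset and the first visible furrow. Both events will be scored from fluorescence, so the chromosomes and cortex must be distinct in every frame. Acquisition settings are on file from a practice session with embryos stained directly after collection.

Because scoring depends on signal, we will remove the zona pellucida before staining. Although the zona is porous and the dyes are small, removal is reported to strengthen zygote labeling greatly. Compensating with extra light or dye could disturb the interval being measured.

Zygotes will stay in acid Tyrode's only until the zona dissolves, then pass immediately through several KSOM washes. Staining will last 1.5 hours in 500 µL KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, without oil, at 37°C in humidified 5% CO₂. Imaging medium will contain each dye at 1:1,500.

The settings on file came from intact embryos and may saturate these. We will choose new ones on zona-free zygotes, allowing headroom for condensed chromosomes.

The benefit rests on one laboratory's qualitative observation, so we will stain intact and zona-free siblings in parallel and image them at identical, unsaturated settings. Each channel's gain will be the zona-free intensity divided by the intact intensity, both background-subtracted. Unstained controls of both preparations will help distinguish acid damage from dye or light effects on division.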